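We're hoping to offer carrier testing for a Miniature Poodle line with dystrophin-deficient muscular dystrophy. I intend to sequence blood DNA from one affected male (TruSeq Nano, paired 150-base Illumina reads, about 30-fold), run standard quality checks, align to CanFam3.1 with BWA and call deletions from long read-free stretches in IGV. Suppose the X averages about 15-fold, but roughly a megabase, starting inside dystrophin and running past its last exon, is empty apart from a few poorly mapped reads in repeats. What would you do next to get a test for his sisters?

Could the gap just be failed sequencing or alignment? At 15-fold, a megabase should collect roughly 100,000 reads. GC bias and repeats cause local dips, but they wouldn't erase that much unique sequence while the rest of the X reads normally. The stragglers are what you'd expect from repeat copies elsewhere, so this is a deletion, and it fits his disease.

His sisters' normal X would mask a simple presence-or-absence PCR, so we need the junction. Locate it using soft-clipped reads and pairs mapping a megabase apart, then amplify across it and Sanger sequence it. Test the sisters with those flanking primers plus a pair inside the deletion: carriers will give both products, and non-carriers only the internal one.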